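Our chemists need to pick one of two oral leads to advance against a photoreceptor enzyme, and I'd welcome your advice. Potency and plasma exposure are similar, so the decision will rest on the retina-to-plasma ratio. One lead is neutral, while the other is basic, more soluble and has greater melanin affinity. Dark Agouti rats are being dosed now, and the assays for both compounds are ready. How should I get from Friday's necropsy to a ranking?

Give each eye 90 minutes in 2 mL of room-temperature 10% neutral buffered formalin before dissecting it. Draw and freeze the aqueous and vitreous beforehand, while the globe is still in the orbit. After fixation, remove the anterior structures, cut the cup into quarters, clear the vitreous and lift the retina free, removing any dark flecks.

Without that firming step, pigment tends to follow the retina and bring bound drug with it. One part in a hundred of tissue that is a hundredfold more concentrated would make your basic lead look twice as good as it is. You could end up advancing it merely for binding melanin.

Washout is usually smaller than you would fear in pigmented rats, but experience covers very few compounds. For each lead, reserve animals for a fixed-versus-fresh comparison of opposite eyes, leaving the posterior layers unseparated. This tests overall loss, though retinal loss could still go unnoticed. Also confirm clean separation histologically and test extraction from melanin.

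Then divide each rat's retinal concentration by its plasma concentration, and name a winner only if the gap exceeds animal variation and recovery uncertainty.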